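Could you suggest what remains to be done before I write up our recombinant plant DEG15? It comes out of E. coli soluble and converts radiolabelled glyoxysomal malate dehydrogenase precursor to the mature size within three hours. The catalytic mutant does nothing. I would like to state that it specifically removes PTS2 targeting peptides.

Test fresh enzyme on thiolase and glyoxysomal citrate synthase precursors first. Make the claim only if both give discrete mature bands that are absent with buffer or mutant. Your present substrate is cut correctly even by unrelated proteases, and by DEG15 acting nonspecifically, so the mutant shows only whose activity you saw. Bacterial DEG15 may fail this test despite added calcium and calmodulin. The assay still needs validation, so include plant-derived dimer if you can. If your enzyme fails, keep the requirement and try complementing a deg15 knockout plant.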